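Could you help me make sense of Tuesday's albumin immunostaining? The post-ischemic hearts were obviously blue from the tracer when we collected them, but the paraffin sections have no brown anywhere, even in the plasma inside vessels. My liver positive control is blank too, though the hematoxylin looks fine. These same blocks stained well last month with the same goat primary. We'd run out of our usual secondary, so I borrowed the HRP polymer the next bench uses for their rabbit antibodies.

The borrowed polymer is almost certainly the problem. An anti-rabbit polymer won't recognise your goat primary, so no HRP reaches the tissue, which explains the blank plasma and liver too. Your blocks should be fine.

Repeat on fresh sections with an anti-goat HRP polymer, or HRP donkey anti-goat at about 1:200 to 1:500 for an hour, keeping last month's retrieval and primary dilution. If you can only find unconjugated rabbit anti-goat IgG, use it as a bridge at about 1:200 for 30 minutes, wash, then apply the borrowed polymer. Avoid goat serum in the block, since anti-goat reagents bind it, and BSA, which can cross-react with albumin antibodies.

Try the liver and one heart first, with a no-primary control. If they're still blank, mix a drop of HRP reagent with fresh working DAB. It should darken promptly. If it doesn't, replace the DAB and peroxide first, and check that your buffers contain no azide. If it does, try a fresh primary aliquot.

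If sections are scarce, Tuesday's slides can probably be rescued. Soak off the coverslips, rehydrate and restain from the blocking step.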